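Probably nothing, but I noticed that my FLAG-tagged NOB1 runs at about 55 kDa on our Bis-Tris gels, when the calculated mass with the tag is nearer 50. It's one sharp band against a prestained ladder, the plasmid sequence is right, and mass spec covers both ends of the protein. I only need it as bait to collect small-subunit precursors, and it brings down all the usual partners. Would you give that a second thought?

No, I wouldn't. An apparent 55 kDa for a 50 kDa protein is within normal SDS-PAGE variation. Prestained markers are approximate and shift with the buffer system, and the acidic FLAG tag can slow migration a little.

The correct sequence, coverage of both ends and expected partners show that you have the right protein and that it works as bait. Note that it runs at about 55 kDa on your gels and carry on with the pulldowns.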